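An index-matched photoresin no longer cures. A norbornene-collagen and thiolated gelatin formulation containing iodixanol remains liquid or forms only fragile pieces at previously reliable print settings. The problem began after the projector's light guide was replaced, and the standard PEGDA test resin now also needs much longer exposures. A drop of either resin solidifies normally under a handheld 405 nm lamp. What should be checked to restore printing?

Too little 405 nm light is almost certainly reaching the vat. Both resins slowed after the repair and both cure under the lamp, so leave the formulations alone.

With the source off, first check that the guide is fully seated at both ends, with clean faces, no protective film and no tight bends. A small gap can lose much of the light. Next, compare its specification with the original, since the wrong transmission band, core diameter or numerical aperture means it needs replacing. If it matches, realign the coupling optics and confirm that the source current was not reset. Refitting the old guide, if usable, is a quick comparison.

To locate the loss, measure power at 405 nm before the guide, after it and at the print plane while projecting a full white field. A large drop across the guide implicates the guide or its input coupling, while good exit power with a dim image points to the projector connection. Check the corners too, as unevenness suggests misalignment. Without a meter, cure a grid of PEGDA spots at increasing exposures after each adjustment.

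Once PEGDA prints at its old settings, run a short exposure series with fresh collagen resin, since thiols oxidize on standing. Longer exposures can cover a modest, uniform loss, but otherwise ask the supplier to replace or realign the guide.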